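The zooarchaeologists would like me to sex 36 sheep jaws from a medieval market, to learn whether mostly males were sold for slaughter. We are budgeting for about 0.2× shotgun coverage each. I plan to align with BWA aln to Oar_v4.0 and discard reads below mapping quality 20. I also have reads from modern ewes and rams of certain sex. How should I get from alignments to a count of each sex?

I'll use X coverage relative to the autosomes, Rx, but I need to find out where each sex falls before choosing boundaries. Modern sheep aligned with BWA-MEM to this reference, with this filter, give roughly 0.75 for ewes and a shade over 0.4 for rams. If my jaws behave similarly, the human rule of over 0.80 for XX and under 0.60 for XY would recognise males and strand females, making the market look more male than it was.

Why the shortfall? Gaps in the assembly might depress apparent X coverage, or the quality filter might strip a larger share of reads from the repetitive X. I have no reason to prefer either, and the calibration is the same under both.

Old DNA, a different aligner and depth under 0.4× all mean that I should expect a shift without assuming its size.

First, I'll send the modern animals through my own pipeline, thinned to similar depth. They won't mimic ancient damage, so the jaws' own distribution matters too.

Second, after deduplication and filtering, I'll compute reads divided by length for every chromosome, and divide X by the average of the 26 autosomes. The SE will be the standard deviation of the 26 ratios of X to a single autosome, over √26.

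Third, I'll plot jaws and controls together. I want two separated bands, about twofold apart, with each control in its proper band. I'll use two-group k-means only if both bands are visible among the jaws, as it would divide even an all-male assemblage.

Fourth, I'll set boundaries. Bands near 1.0 and 0.5 get the human ones. For lower bands I'll try two in the gap, beginning, if they match the modern pattern, with Rx − 1.96 × SE > 0.65 for females and Rx + 1.96 × SE < 0.50 for males.

I'll release counts once the controls are called properly, and list jaws meeting neither condition as undetermined.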